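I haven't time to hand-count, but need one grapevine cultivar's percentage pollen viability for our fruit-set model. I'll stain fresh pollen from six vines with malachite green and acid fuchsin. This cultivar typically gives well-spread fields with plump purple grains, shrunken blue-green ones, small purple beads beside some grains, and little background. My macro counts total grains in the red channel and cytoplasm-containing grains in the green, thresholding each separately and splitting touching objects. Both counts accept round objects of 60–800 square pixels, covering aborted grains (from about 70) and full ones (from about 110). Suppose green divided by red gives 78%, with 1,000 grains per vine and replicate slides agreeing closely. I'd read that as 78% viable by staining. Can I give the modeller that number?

For that ratio to mean viability by staining, each red object must be one grain, and each green object must be one grain containing cytoplasm.

The colours should cooperate. Acid fuchsin absorbs green light strongly, so full grains should stand out in the green channel, while malachite green darkens walls in the red. Well-spread fields and little background limit trouble from clumps and uneven thresholds, and your size window admits even the small aborted grains. Counting error on 1,000 grains is only about 1.3 percentage points per vine.

That leaves the question of whether everything counted is a grain, and you describe something that isn't. The purple beads are probably extruded cytoplasm. They are round, they have the colour your green count looks for, and splitting touching objects will separate them from their parent grains. Only size can reject them, yet the green count accepts objects from 60 square pixels when full grains start at about 110. That lower limit is needed for aborted grains in the total, but in the green count it opens a gap for beads.

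You haven't given their size or frequency, so they may be harmless, but modest numbers would matter. If 100 grains included 70 full ones, eight beads counted only in green would produce your 78%. Beads counted in both channels would inflate the ratio less, but still upwards. Replicate slides would share this bias, so their agreement can't exclude it.

Raising the green minimum should remove small beads from the numerator. You can't do the same in red without losing aborted grains, so there the beads must be rejected by being both small and purple.

I wouldn't send the 78% yet. Rerun the same images with a green minimum of about 100 square pixels, dropping purple objects below that size from the red total too. Then glance at the detection outlines on a few bead-rich fields to confirm that beads are rejected and real grains kept. This needs no new slides or hand-counting, and the recalculated figure is the one to give the modeller as percentage viable by staining.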